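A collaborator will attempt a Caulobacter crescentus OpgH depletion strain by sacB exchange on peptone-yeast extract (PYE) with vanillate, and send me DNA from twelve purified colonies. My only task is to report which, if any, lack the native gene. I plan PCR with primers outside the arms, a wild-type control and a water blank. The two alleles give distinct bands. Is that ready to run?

The colonies will come from cells selected while one of their defences is being altered, which can cost the intended mutant its place on the plate. With OpgH, construction can fail in PYE, probably owing to low osmolarity, despite normal induced growth of the finished strain. That is why such strains are best built in M2G minimal medium with inducer.

Such losses could well occur here, but they mislead only someone interpreting the yield. You are identifying the allele in each tube, and cells that never grew cannot change that. Run the PCR as planned, and report each sample by its band size.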